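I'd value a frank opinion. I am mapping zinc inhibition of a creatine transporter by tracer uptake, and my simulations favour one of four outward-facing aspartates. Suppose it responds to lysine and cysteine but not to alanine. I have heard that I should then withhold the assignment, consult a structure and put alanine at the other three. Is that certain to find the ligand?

No. It is the first thing to try, but real ligands sometimes tolerate alanine too. Still, neither your shifts nor stable simulations would confirm contact. In cell-expressed dopamine transporter, lysine and cysteine cut zinc potency severalfold where alanine is silent and contact is probably absent, so treat yours as equally ambiguous.

Outcomes vary by lab, so check all four aspartates in any zinc-bound experimental structure, looking for about 2–2.5 Å to the metal. Meanwhile, withhold the assignment, make those three mutants, and pursue whichever weakens high-affinity inhibition.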